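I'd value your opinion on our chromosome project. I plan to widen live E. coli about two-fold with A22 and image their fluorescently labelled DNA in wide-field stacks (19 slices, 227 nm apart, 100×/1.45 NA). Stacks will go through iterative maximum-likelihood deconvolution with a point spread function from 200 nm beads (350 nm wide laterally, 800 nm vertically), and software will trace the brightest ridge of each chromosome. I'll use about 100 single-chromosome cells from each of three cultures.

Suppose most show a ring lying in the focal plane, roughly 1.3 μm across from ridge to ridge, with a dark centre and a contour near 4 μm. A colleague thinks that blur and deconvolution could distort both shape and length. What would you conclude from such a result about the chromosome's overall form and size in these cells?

The signal begins as fluorescence from labelled DNA, is spread by the optics, is reassigned by deconvolution and is finally reduced to a line. At the optical step, blur moves light into the centre of a ring, so it tends to hide holes. A diameter of 1.3 μm is nearly four times the lateral blur width, leaving opposite sides well resolved. Blur also pulls the ridge inward, but only by roughly 20 nm in radius for a thin ring, and somewhat more for a thick one. That is an error of several percent.

Deconvolution can exaggerate edges and deepen dips, and 200 nm beads slightly overstate the true blur. To invent this result, however, it would have to hollow out a filled body over a well-resolved distance in most cells. Narrowing the ridge or making it look beaded is much more likely. A real hole of this size should already appear as a central dip in the raw slices, which would readily answer the colleague's concern.

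Tracing then keeps the brightest path and leaves behind faint loops, folds below the resolution limit and small vertical excursions. Because the rings lie in the focal plane, the poorer axial resolution has little effect on their overall outline. A circle 1.3 μm across has a circumference of about 4.1 μm, so the measured contour shows no sign of substantial inflation by noise. It describes the centre line of a bundle containing roughly 1.6 mm of folded DNA.

The result would support the conclusion that, in most of these widened, single-chromosome cells, the chromosome forms an open, torus-like ring about 1.3 μm across and 4 μm around, with a DNA-poor centre. Blur and deconvolution are unlikely to change that reading. Bundle thickness and fine structure are less certain, and the shape need not be the same in normal, narrow rods.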